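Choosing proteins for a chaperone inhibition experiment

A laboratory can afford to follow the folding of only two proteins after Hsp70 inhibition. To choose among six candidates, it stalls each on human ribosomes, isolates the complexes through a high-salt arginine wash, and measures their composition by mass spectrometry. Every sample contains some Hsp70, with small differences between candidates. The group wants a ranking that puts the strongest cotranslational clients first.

Such measurements arise from binding that survives purification plus binding that purification creates. High salt can remove the 40S subunit and uncover 60S segments that Hsp70 appears to treat as substrates. A ranking by abundance could therefore reflect ribosome damage.

Qualify each candidate first. Express iBAQ abundances relative to the average large-subunit protein, confirming roughly one chain per particle. Low 40S values with eIF6 present indicate free 60S. Next, compare identically purified lengths spanning folding, and ask whether Hsp70 varies independently of eIF6.

Give most weight to location. Perform crosslinking mass spectrometry with 1 mM DSBU (one hour, 25 °C) in arginine-free HEPES, 100 mM KCl and magnesium, searching every protein in the complex. Determine whether Hsp70's substrate-binding domain contacts the candidate or an interface protein such as eL24. Use chain links to uL29 as a detection control.

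Advance candidates showing both length dependence and direct contacts. Leave those with flat profiles and only ribosomal contacts unranked, since they may still be clients in cells. This artefact's generality is uncertain, so reassess them after gentler isolation.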